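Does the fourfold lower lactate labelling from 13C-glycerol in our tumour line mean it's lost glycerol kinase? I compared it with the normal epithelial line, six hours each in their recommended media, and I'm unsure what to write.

Not on this evidence, because the media differ. DMEM often has 25 mM glucose, against roughly 6 to 18 mM in many epithelial media, and faster tumour glycolysis would also dilute the label.

1. Repeat in one medium with 5 mM glucose, no pyruvate and identical tracer and dialysed serum.
2. Measure glycerol-3-phosphate labelling and the amount of labelled lactate per cell, since enrichment alone can mislead.
3. Blot for glycerol kinase, and confirm any apparent loss by activity assay or re-expression.

For now, you could write: "Lactate labelling from 13C-glycerol was fourfold lower in the tumour line after six hours. As the lines were cultured in different media, this may reflect differences in dilution by unlabelled carbon, glycerol utilisation, or both."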